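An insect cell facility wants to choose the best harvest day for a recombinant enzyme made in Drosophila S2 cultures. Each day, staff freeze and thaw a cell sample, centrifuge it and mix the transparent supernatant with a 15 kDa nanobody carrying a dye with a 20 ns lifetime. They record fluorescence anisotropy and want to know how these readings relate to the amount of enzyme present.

Anisotropy arises from incomplete tumbling before emission: r = 0.4/(1 + τ/θ), where τ is lifetime and θ is rotational correlation time. Since θ scales with size and local viscosity, anything slowing rotation resembles enzyme binding. Increasing θ from 9 to 18 ns moves r from 0.12 to 0.19 without any enzyme.

Dissolved DNA and RNA survive centrifugation and can slow rotation, probably through viscosity, though that remains unproven. Therefore, digest samples and standards with a Benzonase-type nuclease and 5 mM MgCl2 before calibrating. Check the benefit against undigested, target-free lysate.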